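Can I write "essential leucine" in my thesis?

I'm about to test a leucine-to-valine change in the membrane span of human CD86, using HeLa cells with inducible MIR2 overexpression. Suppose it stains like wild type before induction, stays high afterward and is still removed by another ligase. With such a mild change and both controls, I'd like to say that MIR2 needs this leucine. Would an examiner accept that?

An examiner should object. In this system, a leucine-to-valine change can protect on its own yet give no protection when the rest of the segment is also valine. Resistance depends on the surrounding sequence. Your controls show that the mutant reaches the surface and can still be downregulated, but neither shows that MIR2 needs leucine.

Make one more construct, with valine at all 19 positions between W248 and W268 and the flanks untouched. Run it alongside wild type and your mutant for two days, with and without 500 ng/ml doxycycline, then measure surface CD86 by flow cytometry.

Expect the all-valine version to fall about as far as wild type. Since it lacks your leucine too, that outcome means the leucine is dispensable. It would not test the native valines or show that the helix plays no part.

Put the three constructs in one figure and, with that outcome, write, "This substitution impairs downregulation in the native segment, but the leucine is not required."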